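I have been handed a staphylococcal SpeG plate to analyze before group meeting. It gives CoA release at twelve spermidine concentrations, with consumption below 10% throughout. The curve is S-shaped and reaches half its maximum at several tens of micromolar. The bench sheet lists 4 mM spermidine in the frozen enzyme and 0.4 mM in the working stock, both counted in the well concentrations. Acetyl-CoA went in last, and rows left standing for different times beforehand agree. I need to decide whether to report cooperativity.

I will fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S as spermidine concentration and K as its half-saturating value, and compare against n = 1. I would distrust the shape if polyamine-free SpeG had started the reaction, because that can exaggerate cooperativity and greatly understate efficiency. Here, however, the enzyme had spermidine throughout dilution and had settled in the wells before acetyl-CoA arrived. SpeG handled this way can still show n near 2 with spermidine. If the Hill fit is better, I will report the cooperativity as measured, along with the order of addition.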